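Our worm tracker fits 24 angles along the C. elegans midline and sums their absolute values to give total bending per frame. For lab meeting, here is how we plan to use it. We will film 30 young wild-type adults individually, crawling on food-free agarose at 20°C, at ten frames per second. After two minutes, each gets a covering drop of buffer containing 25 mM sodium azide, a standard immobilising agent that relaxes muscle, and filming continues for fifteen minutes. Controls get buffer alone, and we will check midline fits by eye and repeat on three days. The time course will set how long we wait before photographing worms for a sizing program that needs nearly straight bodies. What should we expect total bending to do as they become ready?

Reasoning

Sodium azide blocks respiration, and as the body wall muscles lose tone, internal pressure and the elastic cuticle tend to straighten the worm. Summed absolute angles measure posture, so the total should eventually fall. A worm that has stopped moving while still curved will continue to score high, which suits a sizing program that needs straight bodies.

The drop also changes the surroundings relative to the first two minutes. Immersed worms switch from short crawling waves to longer, shallower swimming bends, which can lower the total before azide has acted. Buffer controls undergo the same switch and should keep oscillating, so this effect is already accounted for. Ten frames per second is enough to follow swimming at about two cycles per second.

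Treated worms additionally meet a noxious chemical and lose energy gradually. They may bend sharply or stall in a curve before relaxing, so an early rise or a lag is possible. Contact with the agarose could preserve such a curve if only a thin film of liquid remained, but a covering drop largely removes that surface tension. Fifteen minutes of continuous filming should distinguish a passing phase from the final posture, and thirty animals will show the spread in timing.

Tracking noise matters more in straight worms than in bent ones, because absolute values turn every small error into a positive contribution. An average error of two degrees across 24 angles would give 48 degrees for a perfectly straight animal. This creates a floor without hiding a large decline, and checking the fits by eye will catch gross errors.

Total bending will most likely fall over several minutes, possibly after a brief rise, and settle at a low, steady value above zero while controls keep bending. That sustained low plateau marks readiness for photography. Its timing is less certain than its direction, and the experiment is suitable as it stands to measure it.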